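A microscopist would naturally assume that counting every cell on a retinal mount gives the retina's true density. But dissection removes a variable amount of the edge, where cells are few. The total comes out too low and the density too high.

An immunologist may similarly trust a harvest of viable blood cells. After overnight labelling with a perfluorocarbon emulsion, however, the monocyte share can plunge. These cells possibly cling to the flask, or possibly hide their identifying marker. In both fields, what reaches the count differs systematically from what does not.

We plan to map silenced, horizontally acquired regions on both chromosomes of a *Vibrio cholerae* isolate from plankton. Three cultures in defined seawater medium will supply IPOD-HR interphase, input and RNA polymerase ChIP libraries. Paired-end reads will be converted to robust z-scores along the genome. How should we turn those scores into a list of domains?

Begin by asking what the collection leaves behind, since a class that is poorly collected will seem rare.

- **The whole:** the intact retina, the full culture, all protein-bound DNA.
- **The portion seen:** the mount, the recognised cells, the interphase.
- **The class at risk:** peripheral cells, monocytes, silencer-coated islands.

Equating occupancy with high recovery could therefore erase much of a silencer's territory. In *V. cholerae*, AT-rich acquired DNA overlapping H-NS binding is often depleted, probably because it partitions differently, while enriched domains are GC-richer and weighted toward metabolism. Here the match with the other cases ends usefully, because the deficit itself locates the candidates.

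Smooth the scores over 256 and 512 bp. Seed domains where the 512 bp track's median across at least 1,024 bp exceeds the 256 bp track's 90th percentile. Repeat on scores multiplied by −1, with new thresholds, keeping two lists. Demand replicate agreement and little polymerase occupancy. Finally, reject any negative domain that appears only after polymerase subtraction.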